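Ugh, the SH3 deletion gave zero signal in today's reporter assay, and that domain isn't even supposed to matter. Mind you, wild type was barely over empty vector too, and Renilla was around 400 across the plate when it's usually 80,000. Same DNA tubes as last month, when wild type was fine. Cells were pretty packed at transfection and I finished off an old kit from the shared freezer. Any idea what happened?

The assay failed, so this says nothing about SH3 yet. Renilla down 200-fold points to the reagents or transfection.

1. The old kit is likeliest, since both substrates deteriorate with storage and thawing. Read leftover lysate with fresh reagents, making the Renilla substrate just before use. If counts recover, reread everything.
2. Packed cells transfect poorly, though that alone rarely costs so much. If fresh reagents don't help, repeat at 60 to 80% confluence with a GFP well, and replace the transfection reagent if few cells glow.
3. The luminometer may have an unprimed injector or changed settings, so check both before rereading.

Any frozen lysate from last month makes an ideal positive control. If the deletion stays dead once wild type recovers, check its sequence and expression.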